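A drop of water in a millilitre of methanol can change a lipid analysis. When fat is washed out with hexane, wetter methanol lets more ceramide escape into the waste. Phospholipids stay behind, so monitoring them gives no warning that the cleanup has become costly.

In functional brain imaging, analysts delete spoiled frames and often check head motion over those remaining. Two people can score alike although one has lost far more data. Both examples show why the condition of retained material cannot tell you how much was retained.

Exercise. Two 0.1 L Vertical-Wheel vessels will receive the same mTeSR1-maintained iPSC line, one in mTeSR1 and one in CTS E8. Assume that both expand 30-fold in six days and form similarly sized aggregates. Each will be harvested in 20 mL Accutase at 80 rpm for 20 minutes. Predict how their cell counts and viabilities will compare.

Solution. A potentially selective operation stands between each culture and its measurement. The medium, like the water content, can change how much that operation removes. Viability resembles the motion score, because cells that lyse or lodge in released DNA are excluded from it. Similar percentages could thus disguise very different harvests.

The analogies cannot say which medium suffers. That is a particular fact: mTeSR1 permits nearly complete recovery, whereas an abrupt switch can lose 30–70%, with CTS E8 liable to fall at the worse end. Expect a lower count there, with viability still above 80%, although lines may differ.

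To test the prediction, remove 3 mL from each stirred culture before harvest. Digest the pellet in 1 mL Accutase at 37°C for 20 minutes, flicking every five minutes and triturating once finished. Count in triplicate and correct for the threefold concentration. Recovery is harvested cells divided by the product of pre-harvest concentration and remaining culture volume. Since digestion times match, a shortfall probably reflects shear. Compare the two harvests on this recovery figure.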